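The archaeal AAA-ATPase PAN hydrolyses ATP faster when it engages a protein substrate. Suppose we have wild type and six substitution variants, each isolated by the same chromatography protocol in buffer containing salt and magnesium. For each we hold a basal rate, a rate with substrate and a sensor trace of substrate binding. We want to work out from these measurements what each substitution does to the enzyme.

Most people would subtract the wild-type value from the mutant value and assume that shared handling cancels. To see when it does, write a measurement as

Y(v, c) = W + M(v) + P(c) + I(v, c).

Here W is a wild-type baseline, M is the effect of variant v, P is the common effect of purification condition c, and I is that variant's particular response to the condition. With M and I defined as zero for wild type, subtraction leaves M + I. Only P cancels.

For an AAA-ATPase deprived of nucleotide, I can be large enough to mimic complete loss of binding, or it can offset M and hide a defect. Replication preserves it, a second assay inherits it, and a few minutes in ATP need not remove it. To expose it we must vary c, which leads to this procedure.

1. Split every cell pellet, wild type included, before lysis. Use no added nucleotide for one half and 1 mM ADP throughout for the other, including size exclusion. Leave magnesium and everything else unchanged.
2. Determine concentrations and yields with a dye assay, as ADP contributes ultraviolet absorbance. A healthy yield does not imply that I is zero.
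3. Calculate carryover as buffer ADP divided by dilution factor, and equalise final ADP so that inhibition adds no further term.
4. Obtain basal specific activity B and substrate-saturated activity S. Give B, S and S/B, because raising B alone lowers the ratio.
5. Record binding and release for both preparations, with identical ATP in sample and running buffer.
6. Take the mutant-minus-wild-type difference within each condition, across independent preparations.

A difference that persists is more credibly due to the substitution. One that changes must be reported with both conditions named. The algebra identifies neither the more physiological preparation nor a mechanism, which call for cellular checks and measurements of folding, assembly and bound nucleotide. The experimental basis is a single enzyme, so try both conditions on a few PAN proteins first.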